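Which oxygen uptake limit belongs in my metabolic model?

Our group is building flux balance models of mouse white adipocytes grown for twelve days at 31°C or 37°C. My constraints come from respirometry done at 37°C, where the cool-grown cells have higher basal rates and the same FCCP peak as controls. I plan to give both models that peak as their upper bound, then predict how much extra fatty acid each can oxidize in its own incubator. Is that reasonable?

A shared bound could wrongly predict that adaptation leaves almost no room to burn extra fat. Measuring at 37°C can conceal the adapted cells' higher maximum while preserving their basal increase.

Measure both cultures at both temperatures, subtract rotenone/antimycin background, and normalize to DNA. Constrain each model with basal and maximal rates obtained at its own growth temperature, and judge adaptation by comparing groups at matching assay temperatures. Evidence for this effect is narrow, so avoid borrowing a correction factor. Mark the cool model's bound as unknown until you have measured it.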